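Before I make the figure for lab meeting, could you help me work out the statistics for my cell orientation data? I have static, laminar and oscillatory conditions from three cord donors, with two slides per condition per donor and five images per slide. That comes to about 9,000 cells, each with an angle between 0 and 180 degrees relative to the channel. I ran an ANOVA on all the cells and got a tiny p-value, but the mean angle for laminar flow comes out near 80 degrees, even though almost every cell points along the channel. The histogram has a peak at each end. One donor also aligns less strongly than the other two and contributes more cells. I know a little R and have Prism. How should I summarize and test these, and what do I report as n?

Report n = 3 donors, and convert the angles to an alignment score before averaging. Your 80 degree mean arises because 1 and 179 degrees are almost the same orientation but average to 90. The tiny p-value is unreliable too, because cells sharing a slide and donor aren't independent.

In R, calculate score = cos(2 * angle * pi / 180) for each cell. This gives 1 for parallel and -1 for perpendicular, and randomly oriented cells average 0. Average the cells within each image, the images within each slide, and then the two slides. You'll have nine values, with each donor weighted equally regardless of cell count. If your audience prefers degrees, use pmin(angle, 180 - angle), where 0 is aligned and random averages 45.

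In Prism, enter donors as rows and conditions as columns. Run a repeated-measures one-way ANOVA, followed by Šídák comparisons of laminar against static and laminar against oscillatory. Matching accounts for overall donor differences. Report the differences with 95% confidence intervals, since three donors give limited power. Avoid a paired Wilcoxon test, which cannot reach significance with three pairs. A mixed model would add little for this balanced design.

For the figure, plot the nine values, colored by donor and joined across conditions, with slide means as faint points behind them. Keep the weaker donor, as that is biological variation. Add histograms recentered to run from -90 to 90 degrees by subtracting 180 from angles above 90, which merges your two peaks into one.

The legend could read: "n = 3 donors, two slides per condition per donor, five images per slide, approximately 9,000 cells in total. Statistics were performed on donor means." If you need firmer evidence later, add donors rather than images.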